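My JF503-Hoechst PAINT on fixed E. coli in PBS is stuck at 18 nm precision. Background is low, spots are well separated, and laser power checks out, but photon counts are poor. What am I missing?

The likeliest limit is the PBS. JF503-Hoechst is brighter in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after adding the MEA. It needs no oxygen scavenger, and the thiol does not noticeably shorten events. Which ingredient helps is uncertain, so use the whole recipe. Image the same cells in both buffers at identical settings and dye concentration, washing three times between them, and compare photons per frame and event durations. If counts stay poor, check these:

1. Your frames may be shorter than the binding events, typically 20 to 50 ms. If spots persist for several frames, you are splitting their photons. Link consecutive localisations within about 50 nm, allowing one dark frame, or try 50 ms exposures. Your low background and sparse spots leave room for this. If events last only one frame, longer exposures won't help.

2. The filters may be clipping the emission. JF503 emits at around 530 nm with a tail to the red, so a narrow GFP filter or multiband set can waste much of it. Compare the spectra, and remove any unused splitter or cylindrical lens.

3. The photon counts may be miscalculated. Check the camera offset, electrons per count, EM gain and pixel size in your software. A nearest-neighbour precision estimate (NeNA) on unlinked data gives a check that is independent of photon calibration.

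4. The dye may bleach or unbind before emitting much. Record short movies at half, normal and double power. If photons per event rise with power, unbinding is the limit and more intensity will help. If events shorten while their total photons stay constant, bleaching is the limit. In that case, try 1 to 2 mM Trolox with an oxygen scavenger such as PCA/PCD in well-buffered solution at pH 7.5 to 8, comparing against the MEA buffer because the benefit varies by dye.

If none of that helps, switch to the generally brighter JF646-Hoechst, or JF549-Hoechst if your far-red channel is taken, starting at around 300 to 500 pM. Precision scales roughly with the square root of photon count, so reaching 12 nm needs a little over twice your present signal, which the buffer alone may supply.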